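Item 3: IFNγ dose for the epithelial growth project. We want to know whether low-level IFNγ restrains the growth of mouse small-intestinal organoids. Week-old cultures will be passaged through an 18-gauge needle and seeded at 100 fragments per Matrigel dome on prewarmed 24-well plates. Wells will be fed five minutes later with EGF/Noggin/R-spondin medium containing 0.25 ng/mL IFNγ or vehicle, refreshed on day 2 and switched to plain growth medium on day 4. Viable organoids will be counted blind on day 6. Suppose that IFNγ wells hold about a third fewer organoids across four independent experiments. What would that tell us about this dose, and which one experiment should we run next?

A third fewer organoids in four independent experiments, counted blind, looks like a real effect to me. Fragment numbers will vary between domes, but that should add scatter without repeatedly favouring vehicle. Five minutes is a short setting time, although small domes on prewarmed plates gel quickly and both arms are treated alike. Cytokine decay between feeds would tend to weaken the effect, so it cannot explain the difference.

What am I actually counting, though? Each viable organoid on day 6 is a fragment that survived passage, sealed and remained alive. One that grew at half the usual rate would probably still count as one. The endpoint therefore mostly reports establishment and survival, while the project asks about growth.

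The timing makes that distinction matter. IFNγ arrives minutes after the tissue has been sheared through a needle, when fragments are wounded and some carry very few stem and Paneth cells. IFNγ can injure those cells, so a low dose might finish off marginal fragments while barely affecting recovered organoids. Vehicle wells control for shearing alone, but cannot reveal whether shearing sensitises cells to the cytokine. Nor does the two-day washout settle it, since fragments lost at the start would stay lost.

A dose series would carry the same ambiguity to every concentration, and blocking the receptor would only confirm the pathway. I need to move the exposure away from passage and measure enlargement separately from loss, keeping the original timing alongside for comparison.

I am fairly confident that 0.25 ng/mL reduces organoid yield from fresh fragments, but growth restraint is unproven because the effect may depend on passage injury. Next I will run one timing experiment at this dose, comparing days 0–4 with days 2–6, each with matched vehicle and a two-day washout, imaging the same organoids daily to score survival and size separately.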